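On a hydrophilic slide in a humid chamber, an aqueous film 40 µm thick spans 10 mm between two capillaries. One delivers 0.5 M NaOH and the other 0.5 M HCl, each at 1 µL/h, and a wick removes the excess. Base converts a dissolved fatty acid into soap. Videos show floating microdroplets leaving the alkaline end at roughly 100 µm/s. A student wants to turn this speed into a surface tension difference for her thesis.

Begin with a film of thickness h, length L and viscosity μ whose surface is pulled by a stress τ = Δγ/L. Viscous flow gives a parabolic velocity profile. Requiring zero velocity at the glass and almost no net flux fixes the surface speed at u = τh/(4μ).

Inverting this expression is valid only if surface stress supplies most of the motion. That can fail when concentrated acid and base enter a layer around a millimetre deep, because their weight may set up circulation by itself. The corresponding term is Δρgh³/(48μL).

The cube of the thickness settles the matter. At 40 µm, this term is about 16,000 times smaller than at 1 mm. Even the full contrast between base and water, roughly 20 kg/m³, yields only about 0.03 µm/s. Feed throughput, Q/(hL), adds less than 1 µm/s. Neither approaches the recorded speed.

She can go ahead with the ordinary Marangoni calculation. Taking μ as 1 mPa·s, Δγ = 4μLu/h comes to about 0.1 mN/m, with the lower tension at the alkaline end.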